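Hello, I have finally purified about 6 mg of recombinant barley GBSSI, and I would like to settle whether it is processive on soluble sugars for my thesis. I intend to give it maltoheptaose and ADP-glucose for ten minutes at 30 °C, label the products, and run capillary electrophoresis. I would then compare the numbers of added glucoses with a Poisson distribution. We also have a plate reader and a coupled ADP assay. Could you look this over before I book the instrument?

Change the acceptor before you book. This enzyme looks distributive on short chains, piles up product at seven glucoses (DP7), and appears processive from about DP8, where activity rises around threefold. Poisson statistics assume equal rates. If products react r times faster, a distributive enzyme re-extends about rx/2 of them at low conversion x, so maltoheptaose could give triple the Poisson expectation with no retention at all.

1. Measure initial rates on every length you can obtain, using your ADP assay with 10 mM acceptor and 1 mM ADP-glucose. Find the jump, then repeat at subsaturating acceptor to obtain relative rates, k.

2. Make DP8, DP9 or DP10 your main acceptor, with maltotriose in a parallel tube. This choice matters most. Include soluble starch synthase I as a distributive control.

3. Mix 5 mM acceptor, 7.5 mM ADP-glucose and 1 mg/mL enzyme. Sample from a few percent conversion onward, allowing roughly an hour for DP8 and around six for maltotriose, whose products must reach the threshold.

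4. Discard points after donor depletion, when ADP can drive the reverse reaction. Growing peaks below the starting length are a warning.

5. Simulate molar concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Keep k flat beyond your longest measured acceptor, then vary it. Overlay model and data at equal glucose incorporation.

6. Look for a long, shallow tail while the starting peak still exceeds its first product. Distributive growth at similar rates gives a traveling bell shape.

7. For the long acceptor, plot the fraction of products with two or more additions against conversion. A positive intercept supports processivity, whereas fast rebinding extrapolates to zero. Your ADP assay cannot make that distinction.

State a conclusion for each length, and expect at most about even odds of continuing per step. The threshold rests on product profiles without direct evidence of retention, and may differ with amylopectin present.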